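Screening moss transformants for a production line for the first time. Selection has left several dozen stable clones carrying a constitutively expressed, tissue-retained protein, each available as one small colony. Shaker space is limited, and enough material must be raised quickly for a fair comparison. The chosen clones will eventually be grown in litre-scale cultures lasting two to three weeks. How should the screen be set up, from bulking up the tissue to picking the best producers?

I would screen in two stages, ranking all the clones on plates and saving the shaker for the best six to eight.

First put a piece of each colony on a master plate as a backup. Homogenise the rest in 1 to 2 ml of sterile water and spread it on cellophane over BCDAT agar, whose ammonium encourages fast protonemal growth. Grow at 23 to 25 °C with 16 hours of light, then blend and replate every seven to ten days. Two or three rounds should give enough tissue and even out differences in colony age. Carry wild type alongside, and spot each homogenate on LB to catch contamination.

For the first screen, inoculate three plates per clone with similar amounts, randomise their positions and harvest on day seven. Blot consistently, freeze 50 to 100 mg and extract everything the same way. Measure the product by ELISA or activity assay relative to total soluble protein, including one common extract on every assay plate. Check the leaders by western blot for intact product.

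Grow the shortlist in triplicate 100 ml flasks containing 30 ml of your production medium. Leave sugar out by default, since with the actin5 promoter, at least, 1% glucose or sucrose can cost most of the product over two to three weeks. Give the cultures a week to adapt, then restart at equal density, around 0.1 g dry weight per litre. Run for the full two to three weeks, sampling weekly, because rankings can change as tissue ages and clumps. If space is tight, run one flask of every clone in each of three batches.

Choose on milligrams of intact product per litre at harvest, since the strongest expresser may grow poorly. Check the finalists' ploidy by flow cytometry if you can, as protoplast transformation often produces polyploids. Take two or three to litre scale, confirm that expression holds without selection, and keep backups in cool, dim storage.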